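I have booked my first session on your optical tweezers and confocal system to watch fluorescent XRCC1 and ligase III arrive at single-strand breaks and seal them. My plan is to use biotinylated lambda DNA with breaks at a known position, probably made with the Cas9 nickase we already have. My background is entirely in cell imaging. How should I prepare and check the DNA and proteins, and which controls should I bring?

Cas9 nickase stays bound after cutting and will hide the break, so remove it first. Nick the biotinylated lambda for an hour at 37°C, treat with proteinase K, then gently extract and dialyze, using wide-bore tips throughout. Choose a site about a third of the way along. Bring Nt.BspQI-nicked lambda as a backup, since its multiple mapped sites give more events.

Confirm nicking on an alkaline gel, and check that T4 ligase restores the strand. Ask us about the biotin arrangement beforehand, as it affects how nicked tethers behave under tension.

Use purified XRCC1 and ligase III alpha with distinguishable bright dyes, such as JF552 and JF646 on Halo and SNAP tags, after checking our laser lines. Remove free dye, measure labeling, and test ligation on a nicked oligo duplex. Spin aliquots before use. Start at 1 to 10 nM protein and 5 to 10 pN in HEPES pH 7.5 with 100 mM KCl, 5 mM magnesium chloride, 1 mM ATP, DTT and BSA.

Bring unnicked DNA, religated DNA and each protein separately. Begin without magnesium to see binding, because sealing may be too quick to catch. Departure alone doesn't prove ligation, so include catalytically dead ligase if possible. Stable tethers and binding at the expected position would make a good first session.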